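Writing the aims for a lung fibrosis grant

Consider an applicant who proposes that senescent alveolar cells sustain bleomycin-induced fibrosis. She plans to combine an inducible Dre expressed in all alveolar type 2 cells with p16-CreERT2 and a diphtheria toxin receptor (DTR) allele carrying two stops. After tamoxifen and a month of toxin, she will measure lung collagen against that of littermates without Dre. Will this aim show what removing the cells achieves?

Her control could miss damage unrelated to the target cells. In liver, Alb-DreERT2 plus DTR mice develop very mild zone 1 and 2 fibrosis after four weeks of CCl4, tamoxifen and toxin, even without Cre. If leakage through the remaining stop is responsible, alveolar cells could be vulnerable too. Her first aim should therefore compare bleomycin- and tamoxifen-treated Dre plus DTR mice, on toxin or vehicle, with toxin-treated Dre-negative mice, scoring collagen blind by region. Her second should name the more promising comparator, Dre plus DTR littermates given bleomycin, tamoxifen and toxin.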